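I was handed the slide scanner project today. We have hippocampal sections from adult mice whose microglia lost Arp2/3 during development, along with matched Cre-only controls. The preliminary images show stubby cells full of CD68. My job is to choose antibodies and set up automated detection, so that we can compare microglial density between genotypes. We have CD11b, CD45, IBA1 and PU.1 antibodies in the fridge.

Normally I would detect reactive cells by bright CD11b, but here that could miss most of them. After developmental Arp2/3 loss, some microglia keep CD11b while others lose much of it. Bright CD45 is no substitute, since both groups can stay CD45-low.

I will validate IBA1 against nuclear PU.1 in both genotypes, then segment on IBA1, switching to parenchymal PU.1-positive nuclei if it fails. Only afterward will I score CD11b, dividing positive cells by all reference cells for each mouse. The evidence is narrow, so that fraction will test whether our line behaves this way.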